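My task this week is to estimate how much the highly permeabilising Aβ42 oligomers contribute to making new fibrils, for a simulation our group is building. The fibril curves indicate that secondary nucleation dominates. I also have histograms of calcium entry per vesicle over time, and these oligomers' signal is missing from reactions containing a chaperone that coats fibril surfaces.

Ordinarily I would assign whatever the chaperone removes to the secondary pathway, but that confuses preventing formation with quenching activity. I could end up modelling a neutralised primary product as the main fibril precursor. I will first extract this population's own time course, then request runs with about 2% seeds and with an unrelated secondary-nucleation inhibitor. Appearance ahead of fibrils, scarcity on seeding and survival under that inhibitor would together make it mainly primary. Since our fibrils arise mostly by secondary nucleation, it would then probably contribute little to them.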